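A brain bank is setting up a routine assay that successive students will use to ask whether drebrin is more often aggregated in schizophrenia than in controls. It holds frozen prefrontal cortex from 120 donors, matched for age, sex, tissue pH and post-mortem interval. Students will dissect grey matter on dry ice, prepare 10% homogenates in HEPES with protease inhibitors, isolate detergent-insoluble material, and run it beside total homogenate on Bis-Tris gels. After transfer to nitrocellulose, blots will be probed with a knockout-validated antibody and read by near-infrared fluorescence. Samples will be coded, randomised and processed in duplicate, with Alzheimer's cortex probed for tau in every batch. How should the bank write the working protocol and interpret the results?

I first want to know what an insoluble drebrin band would mean. Detergent fractionation works for tau because the normal protein dissolves while its pathological filaments resist extraction. Normal drebrin, however, binds filamentous actin in dendritic spines, and that cytoskeleton and the associated postsynaptic density resist mild detergents such as Triton. Some postsynaptic material can survive even sarkosyl. Healthy drebrin could therefore pellet, and a difference in spine structure or actin binding could pass for aggregation.

Would the controls reveal that? Alzheimer's tau shows that tough filaments are recovered, but says little about whether normal spines dissolve. Knockout validation establishes the band's identity without establishing its physical state. Dividing by total drebrin helps with spine loss, which is plausible in schizophrenia, but cannot correct a shift in the proportion bound to actin.

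Drebrin is also vulnerable to calpain cleavage after death. I am less worried here, because pH and post-mortem interval are matched, inhibitors limit further damage, and the total lanes should expose substantial breakdown. Dissecting grey matter likewise limits variable dilution by white matter.

I am fairly confident that normal cytoskeletal drebrin is the main risk, so I would write in two precautions. First, before using the cohort, establish on spare control cortex an extraction that releases actin-bound drebrin while retaining Alzheimer's tau in the reference sample, starting with sarkosyl, high salt and a repeat extraction of the pellet. Fix the concentrations, temperature, times and spins for all students. Second, probe every pellet for actin and PSD-95, with preset limits for incomplete extraction. The bank should report the insoluble share of total drebrin, treating an excess that tracks those markers as probable carryover. An excess in clean pellets, occurring more often in schizophrenia, would be consistent with aggregation, though short of proof.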